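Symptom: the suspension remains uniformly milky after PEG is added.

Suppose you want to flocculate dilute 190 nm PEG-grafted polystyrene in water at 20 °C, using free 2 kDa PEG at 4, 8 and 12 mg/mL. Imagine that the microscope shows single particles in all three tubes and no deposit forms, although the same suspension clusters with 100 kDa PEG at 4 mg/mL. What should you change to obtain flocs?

The dose is probably far too low. Chains of 2–8 kDa appear to require something like 40–50 times the mass of 100 kDa chains, so tripling the long-chain dose is no reason to reject either the polymer or the particles.

Dissolve the short PEG at 300 mg/mL, which allows 150 mg/mL after mixing 1:1 with the suspension. Set up 0, 15, 40, 80 and 150 mg/mL at your working particle concentration. Keep the lower doses, since an onset specific to 2 kDa PEG has not been established. Include 100 kDa PEG at 1, 3 and 6 mg/mL as the positive control.

Hold the tubes at 20 °C for up to two weeks. Look for clusters under the microscope as well as for a deposit, which could miss a lower onset. Dilute any flocs below onset to check that they redisperse.

If flocs still appear only with the long chains, first try a stronger stock and doses up to about 300 mg/mL. Once a short-chain tube clusters while the blank stays dispersed, test smaller intervals around the lowest effective dose.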